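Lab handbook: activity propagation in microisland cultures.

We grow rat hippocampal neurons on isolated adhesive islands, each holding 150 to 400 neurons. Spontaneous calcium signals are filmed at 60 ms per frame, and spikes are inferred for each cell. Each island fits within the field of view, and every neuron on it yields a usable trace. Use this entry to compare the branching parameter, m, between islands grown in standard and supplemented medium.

The usual approach is multistep regression on all recorded cells, and its flaw is that m can be underestimated when a fixed subset of a network is summed into slow frames. That calls for comparing at one sufficiently large neuron count. Here each island is a whole network and every neuron is recorded, so there is no subset. Proceed as usual.

1. Sum spikes from all neurons to obtain A(t). Discarding cells to equalise counts would introduce the very subsampling that causes trouble.

2. Regress A(t+k) on A(t) and fit the slopes to r_k = b·m^k. Use common lags covering several multiples of τ = −60 ms/ln(m), so that the decay is captured.

3. Also fit an offset exponential and a line, because drift can imitate persistence. Reject islands if the offset more than halves the squared residual, the τ estimates differ by more than twice the smaller, or the line beats the plain exponential.

4. Shuffle time and confirm that the slopes vanish, which shows that they reflect temporal order.

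5. Compare media using one m per island, since islands are the units measured.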